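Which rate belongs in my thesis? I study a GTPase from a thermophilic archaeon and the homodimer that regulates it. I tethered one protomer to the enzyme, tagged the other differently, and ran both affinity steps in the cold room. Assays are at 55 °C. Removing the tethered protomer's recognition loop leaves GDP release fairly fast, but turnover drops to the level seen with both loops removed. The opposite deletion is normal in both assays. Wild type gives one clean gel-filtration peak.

Report both, but find out what produced them before interpreting either. A complex captured cold can come apart when warmed, and your wild-type peak says nothing about the mutants. An enzyme-binding loop can keep the assembly together without touching the dimer interface. Delete it, and the untethered protomer may leave and pair with another. Those wild-type dimers could drive GDP release in trans, which would fit your conflicting assays.

Take early, stoichiometric fractions from the second column and gel-filter them cold. Then do the essential measurement, which is size exclusion with multiangle light scattering on all four constructs at 55 °C in assay buffer. Watch for free regulator and species near double the expected mass.

If the puzzling mutant separates, describe both rates as coming from a mixture. Fast release would not show that the loop is optional, and slow turnover might just reflect disassembly. If the opposite deletion stays intact, its normal activity shows that the tethered loop is sufficient.

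Rescue remains a hypothesis. Check it by comparing against an untethered wild-type mixture and titrating free regulator into the double deletion.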